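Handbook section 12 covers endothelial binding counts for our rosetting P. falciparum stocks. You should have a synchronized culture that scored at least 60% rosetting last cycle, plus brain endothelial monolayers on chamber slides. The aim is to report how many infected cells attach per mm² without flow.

1. Add unpurified rings in heparin-free medium, so they touch the endothelium before rosettes form. Rosettes probably shield mature parasites, and purified ones stick to each other.
2. Coculture overnight at 37°C in 5% CO₂, because adhesion develops as they become trophozoites.
3. Stand the unchambered slide face down on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Free cells drop off, whereas rinsing strips weakly attached ones.
4. Check your stock against a trophozoite start and nonrosetting controls, because success varies among labs.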